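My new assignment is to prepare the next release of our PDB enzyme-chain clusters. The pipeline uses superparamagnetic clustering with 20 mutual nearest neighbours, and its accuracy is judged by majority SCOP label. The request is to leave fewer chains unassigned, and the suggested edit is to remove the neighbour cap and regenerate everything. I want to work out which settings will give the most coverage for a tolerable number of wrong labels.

I should step K through 2, 6, 20, 64 and all neighbours, preserving assignments after every pass. Regenerating PDB clusters without the cap gains only a few percent in coverage, while mistakes climb by more than a third. I'd be tempted to blame the newly admitted chains, but they are right about nine times in ten. Most of the increase comes from chains that K=20 already handles.

My inputs will be pairs with E no greater than 0.1, at distance −1/log10(E). Each pass needs a temperature sweep from 0.0001 to 2. I'll save the leaves, those clusters that dissolve without giving two or more subclusters of size three or above. Each gets one delegate, the chain with the lowest summed distance to its clustermates. Only delegates and still-unassigned chains enter the next pass.

That should place 5–10% more chains than our present setting, with an error rate a sixth to a third lower. Since our score can't detect split families, I'll tally clusters per family too. I'm writing the staged loop for this release.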